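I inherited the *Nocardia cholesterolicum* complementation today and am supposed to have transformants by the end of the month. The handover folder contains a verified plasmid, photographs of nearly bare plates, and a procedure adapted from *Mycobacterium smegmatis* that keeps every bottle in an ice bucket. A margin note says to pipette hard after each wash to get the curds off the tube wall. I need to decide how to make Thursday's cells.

Those curds suggest that the cold is aggregating this species, probably hiding cells from the DNA. Copying the relative's procedure more carefully would preserve that problem. I'll skip icing the culture, wash three times with room-temperature water and once with room-temperature 10% glycerol, and inspect every resuspension. Only the final cells go on ice, for immediate use.

The benefit isn't firmly established, so I'll also carry a cold-washed portion along, matched for density and final chilling. Microscopy and transformants per microgram across separate cultures will decide which version I keep.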